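Any single test condition gives an advantage to the candidates that work best near it.

In peroxide injury screens on neuron-like cells, for instance, the customary medium can conceal protection by a compound that works in another medium. The cause is unknown, and the usual positive control succeeds in both, so the assay appears healthy.

In enzymatic mapping of open chromatin, unfixed nuclei give better promoter signal at 37 °C and fixed nuclei at 55 °C, possibly because fixation guards against heat. As with the medium, the preference stays invisible until a second condition is tried.

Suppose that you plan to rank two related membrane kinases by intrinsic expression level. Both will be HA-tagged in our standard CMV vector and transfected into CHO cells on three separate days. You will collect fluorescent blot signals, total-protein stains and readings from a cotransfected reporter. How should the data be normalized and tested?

With one condition for both candidates, no calculation can separate ability from fit. The vector stands where the medium or temperature stood, and the reporter is as uninformative as that positive control. A disfavoured kinase would be declared intrinsically low, perhaps with an excellent P value.

Sharing a backbone does not remove its influence: it can restrict one coding sequence enough to create a large gap that another backbone abolishes. The analysis therefore needs more constructs.

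1. Put both genes into a second vector with a different 5′ untranslated region, conserving tags and Kozak sequences.
2. Run all combinations together from at least two plasmid preparations.
3. Confirm quantifiable bands by dilution, and normalize to loading.
4. Test the protein-by-vector interaction on log signals.
5. Report a changed ratio as vector dependence, and consider intrinsic causes only if the gap holds.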